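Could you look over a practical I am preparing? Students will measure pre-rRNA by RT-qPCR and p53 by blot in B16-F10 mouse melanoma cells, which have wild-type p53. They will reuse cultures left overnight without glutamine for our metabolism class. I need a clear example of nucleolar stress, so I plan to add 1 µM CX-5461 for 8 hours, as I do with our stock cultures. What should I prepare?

Prepare a dose pilot in the glutamine-free medium, or the class may get two negative results. Cells lacking glutamine can keep their pre-rRNA at 1 µM and show no p53 increase, even while making the uL5 and uL18 that carry the signal.

Set up plates with and without 4 mM glutamine for about 16 hours. Give each set vehicle, 1, 5 or 10 µM for 8 hours, and harvest without refeeding. Use primers for the mouse 5′ external transcribed spacer, and compare every sample with vehicle from its own medium. Include nutlin-3 to show that p53 can accumulate.

Give the students the lowest concentration that both depletes pre-rRNA and induces p53. If you can pilot just one, try 10 µM. That figure comes from colorectal cultures, so it needs checking in melanoma. Suspect a later block only if pre-rRNA falls alone.

Before presenting this as nucleolar stress, check nascent RNA, γH2AX, uL5/uL18 dependence and a BMH-21 titration, since CX-5461 can also raise p53 through topoisomerase II.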